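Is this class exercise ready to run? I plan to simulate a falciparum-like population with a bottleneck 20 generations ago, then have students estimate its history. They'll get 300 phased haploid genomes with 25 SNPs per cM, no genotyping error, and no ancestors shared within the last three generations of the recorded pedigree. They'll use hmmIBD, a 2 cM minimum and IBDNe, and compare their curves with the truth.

Best answer: Your event sits where an artifact can also appear, so I looked at who is in the sample. Immediate relatives can deform a fitted history at dates remote from their own. With IBDNe, segments from ancestors less than 1.5 generations back can deepen a dip near generation 20, despite accurate calling or a longer cutoff. Reports are mixed, so that needs checking in samples that might contain siblings.

It requires such segments to exist, however, and your pedigree rules them out. If no pair shares an ancestor within three generations, none can share a segment that young, and a filter would have nothing to remove.

Your caller and cutoff suit these genomes. Run hmmIBD at 2 cM and give IBDNe the full set, as planned.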